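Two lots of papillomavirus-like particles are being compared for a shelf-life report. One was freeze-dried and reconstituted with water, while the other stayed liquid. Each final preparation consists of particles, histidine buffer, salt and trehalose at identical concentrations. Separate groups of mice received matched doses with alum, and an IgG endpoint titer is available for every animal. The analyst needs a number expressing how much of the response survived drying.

A titer reflects the antigen, whatever accompanies it, and the animal. Treating these influences as multiplicative gives

log titer = baseline + processing effect + additive effect + animal variation.

Subtracting group means cancels the baseline, leaving the processing effect plus any difference due to additives. That last term matters for virus released from poly(lysine)/poly(glutamate) coacervates and injected with alum. There, only one group receives residual polypeptides, and lower IgG is the cautious expectation, perhaps through epitope masking or competition for alum.

These lots contain no such polymers, and their ingredients match. The additive term therefore cancels, and the standard two-group estimate measures the effect of drying and reconstitution.

Let d be the mean natural log titer of the dried group minus that of the liquid group. With log-scale standard deviations s₁ and s₂ and group sizes n₁ and n₂, its standard error is SE = √(s₁²/n₁ + s₂²/n₂). The retained response is exp(d), with confidence limits exp(d ± t × SE), where t is the Welch critical value. Declare preservation if the lower limit exceeds the prespecified margin.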